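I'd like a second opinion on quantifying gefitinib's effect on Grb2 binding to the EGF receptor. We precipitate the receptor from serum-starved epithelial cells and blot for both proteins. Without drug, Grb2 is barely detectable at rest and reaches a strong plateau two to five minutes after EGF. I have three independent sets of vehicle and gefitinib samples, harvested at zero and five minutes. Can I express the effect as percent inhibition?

Yes. An inhibitor can leave extra complex when it prevents a stimulus from separating the partners, as happens with calmodulin and KSR1 after EGF. Your time course shows that EGF assembles this complex, so the ordinary calculation applies.

Divide Grb2 by precipitated receptor in every lane. Within each treatment, subtract the zero-minute ratio from the five-minute ratio to get the induced binding. Percent inhibition is 100 × (1 − induced binding with gefitinib / induced binding with vehicle). Calculate it for each set, report the mean and spread, and read a smaller increase as reduced recruitment.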